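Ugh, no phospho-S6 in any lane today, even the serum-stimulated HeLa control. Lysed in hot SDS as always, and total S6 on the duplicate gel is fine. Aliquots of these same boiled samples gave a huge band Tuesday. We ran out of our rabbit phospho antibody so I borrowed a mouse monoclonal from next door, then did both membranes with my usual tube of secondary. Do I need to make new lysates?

No, keep your lysates. Your usual secondary is almost certainly anti-rabbit, which won't detect the borrowed mouse monoclonal. Total S6 presumably worked because that primary is rabbit. Check the labels, then rescue the same membrane:

1. Wash three times for five minutes in TBST. There's no need to strip, as the primary should still be bound.
2. Borrow next door's anti-mouse secondary and incubate for an hour at their usual dilution, typically 1:5,000 to 1:10,000 for HRP.
3. Wash three times and image again.

If it's still blank, check transfer around 32 kDa with Ponceau, then reprobe overnight with the primary at their working dilution. Before comparing with Tuesday, check that both antibodies recognise the same sites, since Ser235/236 and Ser240/244 can behave differently.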